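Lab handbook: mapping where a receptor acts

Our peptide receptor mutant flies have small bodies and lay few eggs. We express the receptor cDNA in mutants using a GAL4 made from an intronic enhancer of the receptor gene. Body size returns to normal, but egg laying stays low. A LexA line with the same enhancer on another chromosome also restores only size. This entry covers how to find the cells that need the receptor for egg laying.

Most people would first screen broader drivers for the missing cells. Hold off, because an enhancer fragment from the gene under study can itself disrupt one phenotype, hiding its rescue while another recovers fully. Our two lines share that fragment, so they could fail for the same artificial reason. Steps 1 and 5 matter most.

1. Test each driver alone in flies with a normal receptor gene. Omit the effector, keep the rescue copy number, and compare with background-matched flies lacking the driver. Score eggs and size separately, since normal size says little about laying.

2. Compare the lines. If both reduce laying, suspect the fragment. Test another enhancer in the same vector and site to help exclude vector effects.

3. Compare rescued mutants with driver-only flies as well as wild type. If the driver alone lays poorly, weak rescue cannot locate the receptor's action.

4. Choose a driver from an unrelated locus that covers the candidate neurons, preferably a sparse one, which narrows the answer. Verify overlap with an endogenous reporter and confirm that this driver is harmless alone.

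5. Repeat rescue and knockdown with the same effectors, leaving the suspect fragment out entirely. Full rescue, plus knockdown that reduces laying, supports action in the new driver's cells. Check which of them express the receptor before crediting those shared by both drivers.

6. Review intersection and subtraction crosses. Any that contain an interfering fragment inherit the problem, so keep those for anatomy and size.

If both drivers are normal alone, turn to cell coverage, timing, dose, isoform, and background.

The evidence for this interference rests on one fragment and one behavior, so its frequency is unknown. Competition for transcription factors is an untested explanation. Do not count on extra receptor to cure it, because the defect can persist with receptor supplied from a transgene.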